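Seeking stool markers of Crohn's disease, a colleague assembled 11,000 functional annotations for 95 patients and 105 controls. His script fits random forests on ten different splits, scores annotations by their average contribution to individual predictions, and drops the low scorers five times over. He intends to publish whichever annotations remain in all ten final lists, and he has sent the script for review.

Ranking by SHAP and reporting the last round is a natural choice, but it can empty the intersection while accuracy looks fine, since one missed cutoff eliminates an annotation. He should instead average Gini importance across 20 differently seeded forests per split, retain annotations above the ranked curve's knee, and intersect those lists. He should also read every round's list, because if Crohn's samples separate easily, later pruning can discard informative annotations without lowering AUC. Gini does not win everywhere, so he should count how often each metric selects each annotation on the same splits.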